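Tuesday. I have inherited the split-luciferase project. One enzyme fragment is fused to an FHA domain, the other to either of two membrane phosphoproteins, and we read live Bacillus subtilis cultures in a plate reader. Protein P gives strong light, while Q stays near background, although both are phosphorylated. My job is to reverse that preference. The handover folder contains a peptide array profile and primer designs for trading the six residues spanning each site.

The array describes peptides, but my cells present whole proteins. P could hold the domain through another surface, or simply offer much more reachable phosphothreonine. Trading motifs might therefore leave P bright and Q dark. I will make the trade as a test and verify phosphorylation of both products.

First I need threonine-to-alanine controls to establish which light depends on each site. I also want several FHA domains with different preferences. If they all favor P, I should suspect its abundance, accessibility or slow dephosphorylation.

The main job is to model both full phosphoproteins with the domain, compare interfaces and predicted aligned errors, and pick contacts peculiar to P. I will mutate P's side, the domain's side, and both. A luminometer cannot distinguish lost binding from a missing or clumped protein, so I need abundance and phosphorylation blots, plus images of a fluorescent version.

Only then will I try moving that surface with the motif into Q, with P's site removed. That is unproven, and any new light must require the kinase and Q's threonine.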